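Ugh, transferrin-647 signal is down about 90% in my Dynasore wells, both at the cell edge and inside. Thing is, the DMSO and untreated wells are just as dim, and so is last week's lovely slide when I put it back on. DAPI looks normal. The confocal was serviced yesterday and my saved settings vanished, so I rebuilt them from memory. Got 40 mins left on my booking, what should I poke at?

Poke at the far-red channel settings first. Last week's slide has gone dim too, so this is almost certainly the microscope, and normal DAPI suggests the shared optics are fine. Use that slide for testing, and change one thing at a time.

The quickest fix is to open one of last week's raw image files and hit Reuse or Apply Settings. Failing that, copy the values from its metadata.

If you have no file handy, check that the 633 or 640 nm laser is actually on and selected, since it may have been left off after the service and 561 nm excites the dye only weakly. Next, set the emission window to roughly 650 to 720 nm and make sure the main dichroic matches the red line. Then check that you have the same detector as before, at a sensible gain (around 600 to 800 V for a conventional PMT), with the pinhole at 1 Airy unit. Compare raw pixel values too, because a different bit depth or display range can mimic a big loss.

If it is still dim after 15 minutes, look at the transmitted light detector using only the red laser. Little or no light points to the laser or its coupling. If that looks healthy, try another detector and open the pinhole wide. Some brightening is normal, but a leap from almost nothing suggests misalignment. If the old settings don't restore the signal, message the facility manager now with before and after images, and ask for the engineer and a replacement slot.

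If the signal comes back, save the settings, set exposure on the DMSO well just below saturation, and image DMSO and Dynasore identically before anything else. Today's dim images say nothing about whether the drug worked. Provided the cells are fixed, they will keep for several days at 4 °C in the dark, so don't bleach them by cranking up the laser.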